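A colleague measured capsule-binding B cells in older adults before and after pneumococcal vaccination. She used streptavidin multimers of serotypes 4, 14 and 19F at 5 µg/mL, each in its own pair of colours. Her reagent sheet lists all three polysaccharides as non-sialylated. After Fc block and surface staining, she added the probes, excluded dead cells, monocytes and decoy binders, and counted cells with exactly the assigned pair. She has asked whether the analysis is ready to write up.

Her procedure is sound, and she can write it up. The thing to ask of any capsule probe is whether B cells could hold it through something other than their antigen receptor. That is a concern with group B Streptococcus, whose capsules carry terminal sialic acid and appear to engage Siglecs on some B cells. Such cells survive dump, decoy and two-colour gating, so those experiments call for anti-Siglec-9 before staining.

Her three polysaccharides contain no sialic acid, which leaves that route of binding closed. A Siglec antibody would have nothing relevant to prevent, and there is no reason to repeat the samples with one.

The controls she chose address the background she does face. The dump removes monocytes, the decoy identifies streptavidin binders, and requiring both colours rejects cells that recognise a single fluorochrome. Her probe concentration is also appropriate for pneumococcal multimers. She should express each serotype's count as a fraction of live B cells, list any cells binding several serotypes separately, and compare each donor's two visits as planned.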